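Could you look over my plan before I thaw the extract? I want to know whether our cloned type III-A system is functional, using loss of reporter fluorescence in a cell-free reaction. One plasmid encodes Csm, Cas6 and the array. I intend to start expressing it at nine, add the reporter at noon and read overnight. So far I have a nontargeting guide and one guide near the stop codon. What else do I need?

Put the reporter in at nine with everything else. A morning of pre-expression helps Cascade repress, but it can make functional Csm look dead, for reasons still unknown.

Next, add several guides against the beginning of the transcript. Your stop-codon guide could fail even with a perfectly good complex. Choose sites whose flanks cannot pair with the crRNA tag, and make a template-strand guide too.

Combine 1 nM effector plasmid with 0.5 nM reporter, including 0.2 nM polymerase plasmid and 0.5 mM IPTG if expression is by inducible T7. Load two 5 µL wells from each 12 µL reaction and begin a 16-hour read at 29°C at once.

Subtract the mix-only signal from every endpoint, then divide by the corrected nontargeting signal. RNA-specific repression lowers the targeting ratio while leaving the template-strand ratio around one. Run three independent experiments and use Welch's t-test.

Support for the timing and position advice is slim, so keep your late guide for comparison. Only adopt the noon addition after testing a working guide both ways, with matched nontargeting controls.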